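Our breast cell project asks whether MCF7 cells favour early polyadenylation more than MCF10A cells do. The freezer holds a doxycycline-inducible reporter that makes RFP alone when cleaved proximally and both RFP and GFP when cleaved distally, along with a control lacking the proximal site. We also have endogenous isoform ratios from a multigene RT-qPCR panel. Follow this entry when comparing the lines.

1. Integrate each construct using piggyBac. This matters most, because transient reporters can obscure line differences despite responding correctly to inhibitors.
2. Make three independent pools per construct and line to average over insertion sites.
3. Select for about two weeks so that free plasmid disappears.
4. Induce for 48 hours, then record median log2(RFP/GFP) in RFP-positive cells, which rises with proximal usage.
5. Subtract each line's control value to correct for translation differences.
6. Check the direction against our panel, because this approach has had little testing across lines.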